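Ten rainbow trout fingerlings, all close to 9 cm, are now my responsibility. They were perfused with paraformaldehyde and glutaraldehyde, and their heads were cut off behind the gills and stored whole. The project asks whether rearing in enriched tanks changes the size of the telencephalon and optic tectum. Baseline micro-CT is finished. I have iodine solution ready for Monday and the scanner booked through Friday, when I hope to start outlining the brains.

Both regions I need lie close to a pair of large eyes. If I just drop the heads into the jar, each lens will become an iodine-rich ball that hardens the beam. A dark band could then fall across the very boundaries I must trace, however good the baselines looked, and converting to Hounsfield units would leave it there.

Monday therefore starts with removing twenty lenses. For each, I will open a small slit at the rim of the cornea, snip the ligament and muscle that hold the lens, and raise it out gently, keeping the tissue wet. Pulling out the whole eye could drag on the optic nerve and brain, so every eye cup stays put.

The cranium can remain intact at this size. Each head gets 50 mL of aqueous 1% iodine plus 2% potassium iodide (w/v), stirred at room temperature and made fresh daily. Friday is plausible, but daily scans will decide. Since the lens effect rests on only a little observation, I will also examine those scans for streaking near the sockets.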